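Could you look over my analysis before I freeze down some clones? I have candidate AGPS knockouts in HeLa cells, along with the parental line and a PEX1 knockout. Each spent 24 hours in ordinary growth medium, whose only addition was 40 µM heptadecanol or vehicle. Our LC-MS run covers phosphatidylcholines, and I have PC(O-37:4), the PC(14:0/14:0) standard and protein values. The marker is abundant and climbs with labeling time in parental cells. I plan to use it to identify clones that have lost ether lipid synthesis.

Go ahead with PC(O-37:4), using the data you already have. An ether phosphatidylcholine (PC) readout becomes misleading when cells receive extra palmitate. That treatment lowers its labeling in wild type, and it can restore ether phosphatidylethanolamine in peroxisomal beta-oxidation mutants while their ether PC stays flat. Your cultures received only the labeling alcohol or vehicle, and under those conditions either class detects a synthesis defect.

1. Divide each marker area by the PC(14:0/14:0) area, multiply by the amount of standard, and divide by mg protein.
2. Subtract each line's vehicle value from its heptadecanol value, so that preexisting signal is not counted as synthesis. Report arbitrary units.
3. Place each clone against the parental line and the PEX1 knockout, which should show almost no synthesis.
4. Keep clones that consistently fall near the PEX1 level, and confirm their edits by sequencing.

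Heptadecanol needs AGPS to enter ether lipids, so a true knockout should incorporate almost none. You have already shown that the marker tracks labeling, and there is no need to rerun the samples for a second class.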